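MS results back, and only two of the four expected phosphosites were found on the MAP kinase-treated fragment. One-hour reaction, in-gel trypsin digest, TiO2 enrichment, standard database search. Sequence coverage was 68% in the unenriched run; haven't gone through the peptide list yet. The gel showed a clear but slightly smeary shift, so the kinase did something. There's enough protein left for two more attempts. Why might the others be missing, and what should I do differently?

Most likely the two sites are on peptides you aren't detecting, so check the peptide list before using more protein. Digest the sequence in silico and see whether they fall in the missing 32%, especially on peptides shorter than about 7 or longer than 30 residues. If so, you need another protease, such as chymotrypsin or Glu-C, chosen from the predicted fragments.

Next, search the existing data again, allowing three missed cleavages and at least three phosphates per peptide. Phosphorylation can block nearby cleavage, and neighbouring sites are easily misassigned, so inspect those spectra. Multiply phosphorylated peptides also ionise poorly and can stay stuck on TiO2.

If the sites show up only as abundant unmodified peptides, they are probably slow or unused. The smear would fit an incomplete reaction.

For the next attempt, use 1 mM ATP, 10 mM magnesium and more kinase, sampling at one and four hours. Save a little for intact mass, which counts the phosphates, or for a Phos-tag gel. Digest the rest in solution, split between trypsin and the second protease, and run it unenriched, since a purified fragment rarely needs TiO2.

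Hold the last portion until you've seen those results. Use it for targeted MS if intact mass shows more than two phosphates, with EThcD if localisation is the problem.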